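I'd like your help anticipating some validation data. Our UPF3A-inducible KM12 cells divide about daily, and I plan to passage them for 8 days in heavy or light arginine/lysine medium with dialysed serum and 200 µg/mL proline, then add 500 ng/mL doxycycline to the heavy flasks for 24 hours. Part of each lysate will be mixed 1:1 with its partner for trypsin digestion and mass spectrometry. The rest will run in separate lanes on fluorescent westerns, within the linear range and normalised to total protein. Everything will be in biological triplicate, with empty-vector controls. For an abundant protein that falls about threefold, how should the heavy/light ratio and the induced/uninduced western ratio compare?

Let's follow a cell into heavy medium. It builds new protein from heavy amino acids and halves its old light protein at each division. After eight doublings, we have about 0.4% left, and turnover and the induction day reduce that further. Dialysed serum limits fresh light amino acids, while proline suppresses arginine-to-proline conversion.

Could leftover light protein still distort the ratio? Even if growth slowed to five doublings, we would have roughly 3% unlabelled. A true ratio of 0.33 would then read about 0.32, a difference smaller than ordinary blot scatter.

Next our cell spends a day in doxycycline, making UPF3A and adjusting its proteins. Doxycycline might have small effects of its own, which the empty-vector controls will reveal. Because we split the same lysates, both methods see the same cellular state, so such effects cannot make them disagree.

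We should therefore expect both the heavy/light ratio and the induced/uninduced western ratio to be about 0.33, or −1.6 in log2 units. For an abundant protein measured within the linear range, they should agree within normal error, with the western probably somewhat noisier.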